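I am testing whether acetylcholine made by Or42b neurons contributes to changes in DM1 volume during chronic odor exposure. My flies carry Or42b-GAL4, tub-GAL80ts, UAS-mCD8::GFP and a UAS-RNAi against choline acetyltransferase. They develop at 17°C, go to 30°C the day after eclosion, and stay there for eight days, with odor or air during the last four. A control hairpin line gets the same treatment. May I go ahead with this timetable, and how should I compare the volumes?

Yes, keep your timetable. A long, hot induction in young adults is a concern when the transgene is tetanus toxin light chain, which can harm axons and so alter the volume being measured. That situation calls for older flies and a brief, cooler shift. Your effector is a hairpin, so there is no toxin dose to hold down. Eight days at 30°C is a workable RNAi schedule, and cutting it back could leave more enzyme in place and weaken your test.

Keep both hairpin lines in the same incubator, and verify the knockdown, for example by staining for choline acetyltransferase in the labeled terminals. Acquire all stacks with the same settings, and outline DM1 without knowing the genotype or treatment.

Divide each fly's volume by the median for air-exposed flies of its own genotype, then test whether the odor effect differs between genotypes. Also compare the unscaled volumes of the two air groups, which will show whether knockdown shifts the baseline.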